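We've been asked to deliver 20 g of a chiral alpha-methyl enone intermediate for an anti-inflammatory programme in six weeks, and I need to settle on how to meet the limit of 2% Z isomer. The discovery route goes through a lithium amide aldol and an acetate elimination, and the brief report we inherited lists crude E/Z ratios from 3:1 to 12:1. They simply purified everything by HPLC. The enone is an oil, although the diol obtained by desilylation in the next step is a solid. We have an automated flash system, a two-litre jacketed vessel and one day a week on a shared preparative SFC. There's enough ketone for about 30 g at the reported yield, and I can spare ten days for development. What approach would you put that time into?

I would put most of the time into crystallising the diol, since that could remove Z at full scale without HPLC. Ask now whether the recipient will accept the diol, or apply the limit at that stage. If they need the silyl ether, trial resilylation of the purified diol. You need 67% overall recovery to deliver 20 g from 30 g, so check whether the reported yield means pure E. If it includes Z, a 3:1 mixture leaves almost no margin.

Spend the first three days making the crude ratio dependable. Set up an HPLC assay calibrated against NMR, then start with enolisation temperature. With LiTMP and complex ethyl ketones, warming above −30 °C can raise the final Z content, perhaps by changing the aldol diastereomer mixture. Your base and ketone may differ, so enolise 100 to 200 mg portions at −78 °C, hold one at −50 °C and one at −20 °C for 20 minutes, and recool before adding aldehyde. Keep the aldol temperature and quench constant, and judge each after elimination. If colder is better, control the internal temperature accordingly on scale. If not, vary the elimination time, temperature and base loading. Also resubject Z-rich material to DBU, without counting on it. If it moves towards E, hold the reaction until the ratio levels off. Watch for epimerisation throughout.

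Give the next five days to the diol. Screen 50 mg portions in ethyl acetate/heptane, MTBE/heptane, toluene and aqueous isopropanol, cooling slowly and seeding. One SFC day should supply pure E for making seeds, plus a Z reference. Assay both crystals and liquors, aiming for under 1% Z and at least 85% recovery of E. Use the last two days for a 2 to 3 g rehearsal, including an enantiomeric purity check, then process the rest in two batches and keep all the liquors.

If two crystallisations barely change the ratio, Z is probably entering the crystal, so switch to flash chromatography of whichever compound separates better, enone or diol. Reserve the SFC for mixed fractions. It only makes sense as the main method if a loading test with stacked injections shows around 7 to 10 g per day.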